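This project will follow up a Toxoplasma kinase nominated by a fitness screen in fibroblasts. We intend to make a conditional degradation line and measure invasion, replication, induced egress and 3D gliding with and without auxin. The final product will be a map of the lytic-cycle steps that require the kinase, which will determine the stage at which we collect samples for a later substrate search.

We will tag with the degron plus HA, and exclude a step from the map only if the uninduced line performs like its untagged parent in that assay.

A baseline defect can hide one step while others respond. In a CDPK2A line carrying mNeonGreen and the degron, auxin affects egress and plaques but leaves the already reduced gliding unchanged. The HA version glides normally until auxin roughly halves the fraction moving. We cannot assume our kinase will follow that pattern, so every assay includes the parent.

Depletion will be confirmed by immunoblot, starting with 3 hours of 500 µM IAA. Both lines will receive vehicle and auxin in at least three biological replicates. Gliding will be scored as the fraction moving, since speed can miss the defect.

Steps where auxin impairs the tagged line more than the parent will be assigned to the kinase, noting that any low baseline may understate the effect. Steps with a low baseline and no such response will remain unassigned and be tested by an independent perturbation before we choose the sampling stage.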